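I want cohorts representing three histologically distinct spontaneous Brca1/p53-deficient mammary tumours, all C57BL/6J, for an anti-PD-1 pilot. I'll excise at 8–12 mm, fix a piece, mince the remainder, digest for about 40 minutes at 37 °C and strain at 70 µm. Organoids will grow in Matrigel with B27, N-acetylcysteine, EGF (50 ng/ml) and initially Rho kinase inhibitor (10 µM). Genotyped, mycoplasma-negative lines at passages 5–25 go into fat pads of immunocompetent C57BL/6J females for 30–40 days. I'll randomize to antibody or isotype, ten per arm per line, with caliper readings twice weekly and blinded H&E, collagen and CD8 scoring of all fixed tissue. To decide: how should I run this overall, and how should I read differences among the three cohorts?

The comparison depends on the lines staying distinct, so could digestion and passaging erase their differences? Culture does lose fibroblasts, vessels and immune cells, but a graft recruits these afresh from its host. Architecture and stromal recruitment are largely directed by heritable properties of the tumour cells, which here return to their native tissue in syngeneic, immunocompetent mice. Thirty to forty days is enough to build stroma and an infiltrate. Some clonal selection will occur, but it would have to displace the cells that define each tumour's character, which is unlikely in bulk organoid cultures. Each line should therefore broadly reproduce its parent's histology, and the fixed originals already provide the comparison.

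Bank each line and implant equal cell numbers from similar passages. Randomize within each line once tumours are established, at roughly 50–100 mm³, and give antibody or isotype on the same schedule, typically 200 µg intraperitoneally twice weekly. Mix arms within cages, measure blind and set humane endpoints beforehand. Analyse log tumour volume over time, accounting for repeated measurements, and test whether the treatment effect on growth rate differs among lines. Ten per arm will mainly detect large effects.

Run the pilot as planned, judging each line against its own isotype arm. Read differences as properties of three distinct tumour models, with collagen and CD8 patterns as candidate explanations, since each histology is represented by one tumour.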